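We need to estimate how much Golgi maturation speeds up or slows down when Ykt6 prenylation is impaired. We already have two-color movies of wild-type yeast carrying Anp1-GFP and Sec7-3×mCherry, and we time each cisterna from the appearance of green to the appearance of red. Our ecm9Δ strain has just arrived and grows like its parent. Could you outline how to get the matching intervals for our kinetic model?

Change the early marker first, because your clock starts when it becomes detectable. Anp1 is depleted from the ecm9Δ Golgi, so it could cross your threshold late and mimic faster maturation. The strain may also be unobtainable, since this mutant can reject tagged mannosyltransferases despite growing normally. Mnn9 shares both problems, and Vrg4 serves the same pathway.

Build Yol107w-3×EGFP with Sec7-3×mCherry in both backgrounds in parallel. Each fusion is tolerated in ecm9Δ, but confirm that the pair is. Yol107w's suitability for timing is unproven, so check in wild type that it overlaps Anp1 and precedes Sec7.

Next, measure total and punctate green fluorescence in both strains. If the mutant is dimmer, find out how much equivalent dimming shifts your wild-type intervals. Then film both strains with identical settings, normalize each trace to its peak, and time the gap between the half-maximal green and red rises. Your old Anp1 movies cannot serve as the baseline.

Enter a rate change in the model only if restoring ECM9 reverses it.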